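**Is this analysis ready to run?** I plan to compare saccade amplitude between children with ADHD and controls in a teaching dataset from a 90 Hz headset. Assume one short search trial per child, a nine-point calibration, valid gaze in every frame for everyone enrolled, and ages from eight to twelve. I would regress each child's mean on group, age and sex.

**Best answer.** With any derived score, ask whether something else feeds it and differs between the groups, because that can manufacture a contrast. Information scores used to find excitatory synapses, for instance, also reward one neuron predicting another's silence, and so promote unconnected pairs.

In headset studies the usual candidate is missing data. Children with ADHD may lose more samples, which probably makes their saccades look smaller. Even slight, unequal loss normally calls for a fit with percent invalid samples as a covariate.

But this requires gaps, and you have valid gaze in every frame. No saccade can have been cut by a dropout, and the covariate would be a column of zeros. Run the model as written, with one row per child, and report the group coefficient with its confidence interval.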